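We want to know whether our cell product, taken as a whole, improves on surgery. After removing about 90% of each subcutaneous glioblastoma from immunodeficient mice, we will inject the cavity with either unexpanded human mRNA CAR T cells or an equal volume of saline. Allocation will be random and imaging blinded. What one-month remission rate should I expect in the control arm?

Whenever controls receive a procedure, ask whether it could imitate the treatment and narrow the gap. Psychologists meet this when a supposedly neutral nature video, watched alone in dim light, produces some of the detachment that they meant to induce only in the other group.

In your model, unexpanded T cells without a CAR can clear roughly 80–100% of tumors. Studies isolating the CAR's contribution should therefore measure burden during days 2–8 and consider briefly expanded cells.

Those background cures require donor T cells in the control syringe, and yours holds only saline. Expect the remnants to regrow, with few or no remissions. That leaves ample room to detect a benefit of the whole product, which is what you are asking about, so go ahead with the one-month comparison.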